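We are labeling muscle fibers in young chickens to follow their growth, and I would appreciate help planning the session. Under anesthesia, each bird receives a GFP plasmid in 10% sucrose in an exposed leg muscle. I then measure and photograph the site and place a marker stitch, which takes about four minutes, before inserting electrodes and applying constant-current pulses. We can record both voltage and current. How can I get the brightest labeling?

Move the photographs and stitch to the end, and pulse directly after injecting. Sucrose boosts the field by reducing conductance, but in mouse muscle that effect is gone in roughly five minutes, and expression suffers within one.

Take a baseline I/V reading, have the electrodes positioned and the stimulator ready to supply twice the baseline voltage, then inject and fire. If I/V has not fallen, assume you gained no field. Chickens may differ, and even the mouse evidence is slight, so test conductance and GFP at zero, one and five minutes in different muscles.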